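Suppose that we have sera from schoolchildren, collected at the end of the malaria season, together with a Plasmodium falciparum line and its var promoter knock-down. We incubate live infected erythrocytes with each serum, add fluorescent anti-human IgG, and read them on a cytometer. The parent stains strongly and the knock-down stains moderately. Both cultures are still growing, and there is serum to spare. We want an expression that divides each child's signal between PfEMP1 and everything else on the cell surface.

A var knock-down appears to reduce surface PfEMP1 without eliminating it. Let A be parental binding to PfEMP1, B be binding to other targets, and r be the proportion of A that survives knock-down. If the signals add and B is equal in both lines, then:

Parent: P = A + B

Knock-down: K = rA + B

Thus P − K recovers only (1 − r)A. Because rA can be about as large as B, reading K as B can double the apparent contribution of other targets.

We need a preparation in which r is nearly zero. Trypsin at 10 µg/mL generally cleaves PfEMP1 while reportedly sparing RIFINs, which are cleaved at 1 mg/mL. Mildly digested knock-down cells, or an untreated matched SBP1 knockout, therefore give T ≈ B. It follows that:

**PfEMP1 share = (P − T)/P**

**Other share = T/P**

The terms are measured as follows.

1. Divide stage-matched pigmented trophozoites of both lines into two aliquots each.
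2. Incubate for 15 minutes at 37 °C in PBS alone or with 10 µg/mL TPCK-treated trypsin. Add trypsin inhibitor and wash.
3. Stain all four preparations in parallel with test and malaria-naive sera at 1:10.
4. Calculate infected minus uninfected geometric mean fluorescence. Keep sera exceeding the naive mean plus three standard deviations on the undigested parent.
5. Subtract each preparation's naive mean and apply the formulas. Also report (P − K)/P as a conservative estimate and (K − T)/P as inferred leftover PfEMP1.

The evidence for T ≈ B is thin, so test it. Across 0, 5 and 10 µg/mL, both lines should approach a common floor. Confirm RIFIN and STEVOR survival by Western blot, with high-dose trypsin as a cleavage control and an intracellular protein to show that cells stayed intact. The derivation fails for trypsin-resistant PfEMP1, including some VAR2CSA types, and overestimates A if other antigens are lost.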